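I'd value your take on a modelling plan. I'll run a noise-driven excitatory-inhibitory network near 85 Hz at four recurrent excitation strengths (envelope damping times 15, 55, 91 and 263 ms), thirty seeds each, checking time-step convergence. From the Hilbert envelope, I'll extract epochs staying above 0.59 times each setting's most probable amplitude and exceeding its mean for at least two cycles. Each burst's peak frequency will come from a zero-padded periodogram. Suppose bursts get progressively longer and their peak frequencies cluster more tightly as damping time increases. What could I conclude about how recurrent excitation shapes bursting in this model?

If I imagine this conclusion turning out wrong despite converged time steps and consistent seeds, the burst detector is my first suspect, because every run shares it. A fixed cutoff would make larger oscillations look longer-lived. Here, though, the cutoff scales with each setting's amplitude. For a roughly Rayleigh envelope, the signal spends about 84% of its time above 0.59 times the mode at every setting. That is permissive and affects absolute durations, but it is equally permissive throughout. The two-cycle requirement, about 24 ms, selects unusually long events most strongly at 15 ms damping, so it should compress the duration trend. I see little chance of these rules manufacturing it across a nearly eighteenfold range of damping times.

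Next I wonder whether longer bursts merely give sharper frequency estimates. Zero-padding adds no resolution, and short windows do give broad peaks. However, a broad peak can still be accurately located, and a clean oscillation lasting several cycles would show little scatter. Here the noise makes the phase itself wander. The underlying linewidth, roughly one over pi times the damping time, falls from about 21 Hz through 5.8 and 3.5 to 1.2 Hz. Estimation error could affect the exact spreads, but the dynamics already predict strong narrowing. Even the shortest damping time exceeds the 12 ms period, so an envelope remains a reasonable description.

I would conclude that, over this range in this model, stronger recurrent excitation, by weakening damping and bringing the network nearer its oscillatory instability, produces longer bursts with more consistent peak frequencies around 85 Hz. I would present those as two linked consequences of slower relaxation and greater phase coherence. The numerical durations and spreads belong to this burst definition, but the direction of both trends is a real property of the network.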